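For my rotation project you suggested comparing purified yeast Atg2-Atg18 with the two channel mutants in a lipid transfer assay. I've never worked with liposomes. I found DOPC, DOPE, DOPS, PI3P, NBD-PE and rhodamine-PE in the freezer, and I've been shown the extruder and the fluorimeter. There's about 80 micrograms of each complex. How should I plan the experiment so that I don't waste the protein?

Optimise without protein, then with wild type alone. At 50 nM in 150 µL, each reaction uses about 2 µg, giving you roughly 40.

- Make donors with 46% DOPC, 25% DOPE, 20% DOPS, 5% PI3P and 2% of each dye. For acceptors, replace the dyes with DOPC.
- Dry thoroughly, hydrate to 1 mM in detergent-free protein buffer, freeze-thaw five times and extrude 21 times through 100 nm.
- Mix 25 µM donor with 100 µM acceptor lipid and read NBD at 460/535 nm. Check for a flat baseline and a large rise with 0.5% Triton.
- Try wild type at 25, 50 and 100 nM, then compare initial rates for all three in triplicate, including buffer-only and no-acceptor controls.

Freeze single-use protein aliquots, and rinse out all Triton between runs. A slow mutant might also be worse at tethering liposomes together, so save about 20 µg of each complex to compare liposome clustering by light scattering at those three concentrations.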